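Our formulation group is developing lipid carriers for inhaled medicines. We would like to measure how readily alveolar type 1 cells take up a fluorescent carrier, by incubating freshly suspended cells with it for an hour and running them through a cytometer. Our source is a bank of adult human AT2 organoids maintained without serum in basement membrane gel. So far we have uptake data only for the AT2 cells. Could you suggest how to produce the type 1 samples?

Uptake data arise when living cells internalise label after being freed from their organoids, so any harvest damage enters the signal. The standard conversion, which removes Wnt activators and growth factors while inhibiting LATS, can leave adult organoids shrunken and so tightly packed that separating them injures the cells.

AGER comes on without that removal. After ten days of growth, supplement your full expansion medium with a LATS inhibitor, trying TRULI at 10 µM first. Continue for seven days, feeding every two to three.

Disperse the gel in TrypLE at 37°C. Triturate and look every four minutes, allowing up to half an hour, and stop once single cells predominate. Quench in 10 mL of cold wash medium, spin at 400 × g for five minutes and rewarm before adding carrier.

Measure uptake in viable AGER-positive events, since AT2 cells will remain. Most will be transitional and may differ from mature AT1 cells. This application is unvalidated, so first check live yield and whether surface AGER survives digestion.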